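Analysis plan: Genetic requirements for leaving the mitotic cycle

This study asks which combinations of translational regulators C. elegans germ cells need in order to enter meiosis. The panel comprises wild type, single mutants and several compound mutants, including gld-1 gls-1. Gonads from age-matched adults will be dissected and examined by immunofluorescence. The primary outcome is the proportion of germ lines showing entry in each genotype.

These data arise when antibodies bind proteins that normally accompany meiosis, so each signal depends on both the cell's state and the protein's presence. Losing RNA regulators can separate the two. In gld-1 gls-1, cells enter meiosis without detectable HIM-3, and conventional HIM-3 scoring would indicate a false block.

We will therefore stain for phosphorylated SUN-1, REC-8 and DNA about 24 hours after mid-L4. Uncharacterized genotypes will also be stained for HIM-3. Its failure is known from only one allele combination and cannot be predicted from related strains.

A positive germ line must show a strong decline in nucleoplasmic REC-8, crescent-shaped nuclei, and nuclear-envelope phospho-SUN-1 beyond that boundary. Isolated labeled nuclei will not qualify, and pachytene will not be required. A negative germ line must retain nucleoplasmic REC-8 throughout and lack meiotic morphology and markers. Discordant cases will be tested with an independent marker before classification.

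Controls will be wild type for antibody performance, GLH-2 for penetration and gld-3 nos-3 for failed entry. Each proportion will be reported with its markers.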